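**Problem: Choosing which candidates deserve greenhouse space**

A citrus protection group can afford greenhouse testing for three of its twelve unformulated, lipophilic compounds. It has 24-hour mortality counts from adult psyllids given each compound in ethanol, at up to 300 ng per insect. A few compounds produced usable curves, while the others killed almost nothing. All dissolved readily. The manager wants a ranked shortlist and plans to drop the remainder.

**Why the present counts may select the wrong three**

These counts combine toxicity with ease of delivery. Without surfactant, a fully dissolved compound can appear inactive at ten times a dose that would otherwise kill about half the insects. The penalty need not be equal across compounds, so no common correction factor can rescue the ranking. You could discard a candidate that would perform well once formulated.

**What to do**

1. Retest all twelve with 0.01% Tween-80 in every dose and control. This takes priority over new solvents or higher doses. Make up 100 µL of Tween-80 to 10 mL in absolute ethanol, then make up 1 mL of that to 100 mL in ethanol.
2. Dissolve each candidate at 1.5 mg/mL in this vehicle. Dilute with it to deliver 300, 100, 33, 11 and 3.7 ng per 200 nL, adjusting the range after a pilot.
3. Dose chilled adults on the abdomen, with roughly ten per dose in each of three cohorts.
4. Read mortality at 24 hours. Repeat any run in which vehicle mortality reaches 10%.
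5. Adjust the treated proportion dead, T, for the control proportion, C, using (T − C)/(1 − C). Fit LD50s with confidence intervals.
6. Before rejecting a compound as inactive, test matched doses with and without surfactant against their respective controls. Activity only with surfactant means that formulation held it back. Failure in both calls for other adjuvants or solvents, higher doses, synergists or injection.
7. Build the shortlist from LD50s obtained in the same vehicle, and state that vehicle. Keep the old ethanol values out of the ranking, and avoid separating candidates on small, uncertain differences.

**Limits**

The benefit is documented for few compounds, and 0.01% may not be the best level. Paired tests will show which of yours depend on it. Greenhouse performance still needs its own measurement.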